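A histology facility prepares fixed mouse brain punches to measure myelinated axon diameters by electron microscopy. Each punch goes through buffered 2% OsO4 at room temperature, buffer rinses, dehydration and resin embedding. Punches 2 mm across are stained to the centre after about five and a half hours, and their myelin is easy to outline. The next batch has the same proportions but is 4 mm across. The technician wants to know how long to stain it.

Osmium diffuses inward, reaching a depth x roughly proportional to the square root of time t. Thus x²/t stays approximately constant, giving t₂ = t₁(x₂/x₁)².

A separate ferrocyanide bath afterwards would require its own timing, because it can extract osmium from the surface inward and eventually disintegrate tissue. These punches pass from osmium through rinses to dehydration, so that concern does not arise and ordinary scaling applies.

The depth doubles from 1 to 2 mm, so t₂ = 5.5 × 2² = 22 hours. Stain for about that long, and halve one punch to confirm penetration.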